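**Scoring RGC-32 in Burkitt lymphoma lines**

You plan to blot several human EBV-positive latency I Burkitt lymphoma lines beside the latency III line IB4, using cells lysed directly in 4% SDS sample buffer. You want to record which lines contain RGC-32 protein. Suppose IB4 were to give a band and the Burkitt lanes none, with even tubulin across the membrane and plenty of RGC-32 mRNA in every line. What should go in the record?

**What is happening**

Do not enter these lines as negative yet. SDS sample buffer alone can fail to show RGC-32 that these cells contain. With 300 mM NaCl present, a faint band appears in otherwise blank latency I samples and the latency III band becomes stronger. The salt most likely brings more protein into solution. Uniform tubulin cannot tell you whether RGC-32 was fully recovered.

**What to do**

1. Prepare 1 mL of buffer as shown below. The NaCl is the essential change.

| Stock | Volume | Final concentration |
|---|---|---|
| Water | 428 µL | |
| 1 M Tris-HCl pH 6.8 | 50 µL | 50 mM |
| **5 M NaCl** | **60 µL** | **300 mM** |
| 50% glycerol | 200 µL | 10% |
| 0.5 M EDTA | 2 µL | 1 mM |
| 20% SDS | 200 µL | 4% |
| 1% bromophenol blue | 10 µL | 0.01% |
| β-mercaptoethanol | 50 µL | 5% |

2. Collect and wash the same number of cells from every line, including IB4.
3. Resuspend each pellet in an equal volume of the buffer, then sonicate and heat all tubes identically. Leave older, unsalted lysates out of the comparison.
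4. Load matching cell equivalents on a single gel, transfer, and probe for RGC-32 and tubulin.
5. Capture a range of exposures and use unsaturated ones for comparison. Expect the Burkitt bands to be very weak despite their abundant mRNA.
6. Test any newly revealed band by RGC-32 knockdown to exclude a cross-reacting protein.

**What to record**

If a line stays blank in both buffers while IB4 works, enter it as undetectable under these conditions and investigate synthesis and degradation. If it shows a faint band that knockdown reduces, enter it as a low expresser and include 300 mM NaCl from the outset in all further RGC-32 blots of the panel.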